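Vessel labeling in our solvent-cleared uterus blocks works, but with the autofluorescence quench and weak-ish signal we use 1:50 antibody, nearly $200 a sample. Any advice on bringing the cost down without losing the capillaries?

I'd look at the quench first, because you may be buying antibody to replace signal it removes. Copper sulfate and Sudan Black can both dim specific labeling. Try bleaching before staining instead, with 5% hydrogen peroxide in methanol overnight at 4°C, provided your epitope tolerates it. If you need copper, apply it after bleaching and before any antibody, so it can't act on bound dye. Use 10 mM in 50 mM ammonium acetate, pH 5, for three hours, then wash in PBS overnight. The gain varies between protocols, so check it against your current order. Put the vessels in Alexa Fluor 647 or a similar far-red dye, where uterine background is much lower.

Then titrate on 1 to 2 mm pieces from one specimen, testing 1:50, 1:150 and 1:400 with and without the quench. Compare capillary continuity at the center, since large surface vessels look fine long after capillaries drop out. Confirm the winner on one full block, which needs more antibody. If 1:200 holds, you're near $50 a sample.

Volume is the other easy saving. Trim the blocks and rock them in the smallest tube that keeps them covered. If you use a conjugated primary, an unlabeled one plus a secondary is usually brighter and cheaper. Reusing primary with azide can work, but depletion makes it risky for quantitative comparisons.

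If signal stays weak, change the label. For mice, about 10 µg of far-red anti-CD31 given intravenously ten minutes before collection labels perfused vessels cheaply. For human tissue, try CD34 or Ulex europaeus lectin I, checking the lectin for glandular staining.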